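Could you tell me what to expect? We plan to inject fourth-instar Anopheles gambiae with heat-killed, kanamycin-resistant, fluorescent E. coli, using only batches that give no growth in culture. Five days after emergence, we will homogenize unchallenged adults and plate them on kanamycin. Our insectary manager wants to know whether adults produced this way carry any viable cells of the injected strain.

Expect no colonies of that strain.

A dead inoculum followed by a measurement after metamorphosis does give me pause, because a response can lapse once its trigger has been digested. That is probably why heat-killed E. coli given to larvae leaves adults essentially unprotected, while live cells or undegradable beads improve their bacterial clearance.

That loss may well occur in your mosquitoes, but it matters only if you are asking about their immunity. Your manager is asking about viability, and dead bacteria cannot found colonies in either a protected or an unprotected host. Go ahead with the killed preparation, plate as planned, and report whether any fluorescent, resistant colonies appear.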